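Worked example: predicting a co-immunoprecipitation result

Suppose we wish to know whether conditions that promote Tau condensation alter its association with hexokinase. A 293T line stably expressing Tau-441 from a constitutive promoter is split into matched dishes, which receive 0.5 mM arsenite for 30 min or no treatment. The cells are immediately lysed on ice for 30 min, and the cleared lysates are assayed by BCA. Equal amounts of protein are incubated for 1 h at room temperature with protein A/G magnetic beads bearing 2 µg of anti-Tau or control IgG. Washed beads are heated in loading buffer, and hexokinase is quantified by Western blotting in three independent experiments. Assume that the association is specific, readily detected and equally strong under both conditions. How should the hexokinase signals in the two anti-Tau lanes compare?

The two anti-Tau lanes should show about the same hexokinase signal, giving a treated-to-untreated ratio near 1 across the three experiments. Both should be well above the control IgG lanes.

The amount of hexokinase recovered depends on how much Tau the beads capture and what fraction of that Tau carries hexokinase. The second quantity is equal by assumption. The first should also match, because the dishes come from one stable line and each precipitation receives the same amounts of protein and antibody.

One might wonder whether arsenite raises the amount of Tau, bringing down more hexokinase without any change in association. For that to matter, the cells would have to add substantially to their Tau pool in 30 minutes. Tau turns over on a timescale of many hours or longer. Taking a half-life of roughly 12 hours for illustration, half an hour of synthesis amounts to only about 3% of the pool, so even doubling synthesis or stopping degradation would produce a change too small for a Western blot to resolve. Moreover, the promoter is constitutive, and arsenite at this dose strongly suppresses general translation through eIF2α phosphorylation. Immediate lysis on ice leaves no later opportunity for accumulation.

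The beads therefore capture similar amounts of Tau with similar amounts of its partner, and the two hexokinase bands should match within normal blot-to-blot variation.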